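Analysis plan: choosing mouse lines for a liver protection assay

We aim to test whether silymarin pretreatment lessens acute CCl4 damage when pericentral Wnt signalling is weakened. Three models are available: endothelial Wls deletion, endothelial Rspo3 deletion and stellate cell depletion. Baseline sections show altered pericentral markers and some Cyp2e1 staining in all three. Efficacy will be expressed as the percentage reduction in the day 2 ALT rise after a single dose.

Each model will first undergo a pilot without silymarin, comparing ALT/AST and necrosis against its own vehicle baseline and identically dosed controls. Only demonstrably injured models will proceed. Endothelial Wls mutants may have no ALT rise to reduce, despite staining for Cyp2e1. That expectation rests on limited evidence, so we will also bleed earlier. Markers alone cannot select models: expect much reduced injury after stellate depletion and unchanged injury after endothelial Rspo3 deletion. Follow-up work on healing will give CCl4 before inducing deletion and require equivalent initial damage.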